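Phosphate can already be attached to a protein freshly purified from E. coli, probably by the bacterium's kinases. An antibody cannot tell when it was added, so a kinase tested later may seem to modify a protein that it never touches.

Similarly, sharp ribosomal RNA bands in drug-treated mammalian cells can look like targeted cleavage, yet depend on unnoticed Mycoplasma infection, through an unknown mechanism. Both times, supposedly neutral biological material supplies part of the result.

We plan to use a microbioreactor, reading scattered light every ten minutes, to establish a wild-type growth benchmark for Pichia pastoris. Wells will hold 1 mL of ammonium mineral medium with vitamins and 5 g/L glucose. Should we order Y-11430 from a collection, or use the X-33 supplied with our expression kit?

A benchmark treats one stock as typical, so its peculiarities become attributed to the species.

| Trusted material | Hidden contribution | False reading |
|---|---|---|
| Bacterial host | Existing phosphate | Kinase target |
| Cell line | Infection | Specific cleavage |
| X-33 | Weak histidine synthesis | Low maximum rate |

Order Y-11430 (CBS7435), the unmutagenized ancestor. Despite its wild-type label, X-33 has defective His4 (C557G) and over 70 other mutations from GS115, which, unlike an infection, cannot be cleared. If you also need X-33's own maximum, supply 40 mg/L histidine in the preculture and the wells. Measure the effect in this instrument with zero and double doses, accepting the dose when doubling leaves the rate unchanged.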